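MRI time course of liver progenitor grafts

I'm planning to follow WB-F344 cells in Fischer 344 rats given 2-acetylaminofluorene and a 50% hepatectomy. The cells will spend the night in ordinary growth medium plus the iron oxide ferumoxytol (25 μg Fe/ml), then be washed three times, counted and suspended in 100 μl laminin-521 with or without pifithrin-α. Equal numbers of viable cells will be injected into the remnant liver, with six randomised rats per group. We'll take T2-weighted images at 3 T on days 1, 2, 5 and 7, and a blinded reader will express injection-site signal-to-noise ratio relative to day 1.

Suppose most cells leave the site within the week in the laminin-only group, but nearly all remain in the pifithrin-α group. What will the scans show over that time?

Your scans will respond to iron and water at the injection site, so the cells must carry enough iron to darken liver that is already fairly dark on T2. Labelling only a minority could suffice if those cells were heavily loaded. However, ferumoxytol is a small, carbohydrate-coated particle that non-phagocytic cells take up poorly. At 25 μg Fe/ml in ordinary medium, without a complexing agent, WB-F344 cells will probably take up very little, and your washes will remove nearly all the iron.

Consider what you would see with no cells at all. Injected fluid and oedema would look bright and then subside, while blood in the needle track could leave a dark spot. Normalising to day 1 would turn either into a plausible time course unrelated to retention.

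I therefore expect similar scans in both groups, showing injection changes without a distinct dark graft. You are unlikely to see the intended signal recovery with laminin alone and sustained darkness with pifithrin-α, even though retention really differs. Before using rats, label with ferumoxytol complexed with heparin and protamine, confirm uptake by Prussian blue and an iron assay, and image your intended dose against unlabelled cells in a liver-like phantom. Confirm retention histologically with an independent donor marker, since iron can persist in macrophages.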